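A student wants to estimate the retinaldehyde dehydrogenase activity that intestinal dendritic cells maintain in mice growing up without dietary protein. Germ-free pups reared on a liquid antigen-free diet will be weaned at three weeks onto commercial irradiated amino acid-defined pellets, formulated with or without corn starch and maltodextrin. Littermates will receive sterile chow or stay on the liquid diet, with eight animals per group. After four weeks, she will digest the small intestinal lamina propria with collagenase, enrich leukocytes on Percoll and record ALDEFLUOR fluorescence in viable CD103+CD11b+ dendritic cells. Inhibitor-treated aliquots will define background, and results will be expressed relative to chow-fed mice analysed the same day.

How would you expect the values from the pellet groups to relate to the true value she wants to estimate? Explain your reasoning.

The obvious expectation is that the pellet groups will give values close to the one she wants. Their nitrogen comes from free amino acids, they have no microbiota to supply foreign protein, and four weeks is long enough for most intestinal dendritic cells to be replaced on the new diet. Inhibitor backgrounds and same-day chow controls make the fluorescence a reasonable relative measure of activity.

What could undo this is hidden protein. Corn starch carries roughly 0.3% residual protein, so a mouse eating starch-based pellets might consume a few milligrams daily, compared with roughly 600 mg from chow. That could matter for an antigen-specific T cell response. However, retinaldehyde dehydrogenase activity across a dendritic cell population depends largely on retinoids and other tissue signals, so such a trace is unlikely to restore a chow-like state. The pellets without starch and maltodextrin also remove this source.

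The straightforward expectation therefore holds. Both pellet groups should approximate the activity maintained without dietary protein after weaning, relative to chow, with the starch-free group providing the stricter estimate. They need not match the liquid-fed mice, because protein-free diets can differ in vitamin A and carbohydrate supply. Each value describes protein-free growth on that formulation, and a gap between them would not by itself indicate protein contamination.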